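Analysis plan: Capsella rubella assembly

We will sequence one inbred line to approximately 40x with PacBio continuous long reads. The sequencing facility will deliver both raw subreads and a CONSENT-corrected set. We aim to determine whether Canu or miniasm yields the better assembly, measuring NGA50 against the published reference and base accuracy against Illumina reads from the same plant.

Canu will receive the raw subreads, with its own correction enabled. In the related Arabidopsis, replacing that stage with CONSENT reduces NGA50 more than tenfold and removes roughly a third of the assembly, so we will avoid that shortcut in Capsella.

Because prior correction can also fragment miniasm assemblies, miniasm will be run twice: once on the CONSENT set, and once on raw subreads followed by Racon polishing. Of the three resulting assemblies, we will retain the most contiguous one whose base accuracy is sufficient for annotation.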